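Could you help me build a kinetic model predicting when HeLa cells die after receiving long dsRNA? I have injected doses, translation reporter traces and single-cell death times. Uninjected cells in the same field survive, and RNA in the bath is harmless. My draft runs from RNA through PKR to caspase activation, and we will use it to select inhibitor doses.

First establish whether death needs a second input: repeat your time courses in TRIF, PKR and double knockouts, and with endosomal acidification blocked. Injection does not guarantee exclusively cytosolic sensing, however healthy the surrounding cells look. In HeLa, PKR depletes the caspase-8 brake cFLIP, making otherwise tolerated TLR3-type signalling lethal. Your draft would credit that contribution to PKR and could mispredict inhibition.

Then measure fractional survival after selective PKR activation, bath RNA, and both. If combined survival falls below the product of the separate values, model TRIF as an input gated by cFLIP.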